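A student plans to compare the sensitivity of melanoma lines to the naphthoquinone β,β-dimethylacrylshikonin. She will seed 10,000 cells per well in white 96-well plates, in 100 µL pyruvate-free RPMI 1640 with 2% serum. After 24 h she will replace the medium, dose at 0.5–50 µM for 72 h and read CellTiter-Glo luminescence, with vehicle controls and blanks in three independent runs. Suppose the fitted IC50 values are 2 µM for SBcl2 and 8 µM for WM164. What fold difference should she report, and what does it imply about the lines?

Let's follow the compound from the pipette. It is lipophilic and reactive, so some binds serum or plastic, some may hydrolyse, and some enters cells and reacts with thiols. Our IC50s are therefore nominal concentrations. With matched plates, medium and seeding, though, these losses should largely cancel, and are unlikely to leave one line with a quarter of the exposure.

Could it make peroxide before reaching a cell? We have no pyruvate and little serum to remove any. But we are adding an oxidised quinone, which needs electrons to cycle. RPMI has no ascorbate and only about 3 µM glutathione, so we would expect roughly a few micromolar peroxide at most from that source, whereas killing usually takes tens. Sustained cycling would need the cells' own reductases, which makes it part of the drug's action.

Now we follow the signal. Dead cells lose their ATP, survivors release theirs on lysis, and no wash discards loosely attached cells. The coloured compound could absorb some light, but very little at 2–8 µM over a few millimetres. We then divide by each line's vehicle signal, which cancels baseline ATP differences. What remains reflects both killing and slowed growth, so division rate can contribute to the sensitivity we measure.

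We get 8/2 = 4. She should report a fourfold higher IC50 for WM164, meaning that SBcl2 is about four times as sensitive in this 72 h ATP assay in 2% serum. The ratio alone does not identify the mechanism.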